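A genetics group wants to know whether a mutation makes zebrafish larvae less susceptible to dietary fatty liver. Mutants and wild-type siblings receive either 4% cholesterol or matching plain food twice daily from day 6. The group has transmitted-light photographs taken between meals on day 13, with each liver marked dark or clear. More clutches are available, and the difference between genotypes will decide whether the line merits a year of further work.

The right design follows from what a dark liver represents.

1. Lipid droplets scatter light away from the camera, so a liver is called dark once it holds enough droplets to look dimmer than normal.

2. Let p be the fraction of larvae that respond to the diet, and s(t) the fraction of responders visibly dark after t hours without food. If controls stay clear, the expected dark fraction is p × s(t).

3. Counting therefore estimates p only when s(t) approaches one. It is roughly two thirds in fed larvae, only slightly higher after a day, and close to one after two days. Fat may move into the liver from other tissues during fasting, although this is unproven.

4. A genotype comparison compares two such products. Early on, fewer dark mutants could mean either fewer responders or later darkening. Extra cholesterol cannot settle this, because even an 8% diet leaves many fed larvae clear.

5. The new clutches should thus be fasted for about 48 hours. Feed them last at 08:00 on day 13, put all groups in clean water without food at 10:00, and anesthetize and image them at 10:00 on day 15.

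6. Brightness also depends on the optics. Fix illumination, exposure and white balance, then calculate R = mean liver gray value / mean adjacent muscle gray value. Smaller values indicate darker livers.

7. Starvation can cause steatosis too, so check step 2's assumption in equally fasted plain-food larvae of both genotypes. Confirm lipid in a subset with Oil Red O.

8. Because s(t) is only roughly known and may differ between lines, follow some larvae of each genotype in separate wells at 0, 24 and 48 hours to verify which time best separates the diets.

Now compare dark fractions and R between genotypes within clutches. The conclusion concerns fasting-associated steatosis at the stated interval and does not extend to inflammation or fibrosis.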